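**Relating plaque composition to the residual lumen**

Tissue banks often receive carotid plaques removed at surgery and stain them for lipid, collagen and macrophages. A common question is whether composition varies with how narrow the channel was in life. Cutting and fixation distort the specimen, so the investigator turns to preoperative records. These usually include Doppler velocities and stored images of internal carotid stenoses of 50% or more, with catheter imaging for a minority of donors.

Reconstructing the lumen requires lesion length as well as velocity. Although viscous resistance might be expected to slow flow through an extended narrowing, longer carotid lesions show higher velocities at the same area. A 5 mm² lumen is predicted to give about 2.6 m/s at a length of 10 mm and 3.6 m/s at 25 mm. Grading by velocity could therefore make a tissue feature of long plaques seem to be a feature of tight ones.

1. Select native arteries. The approach is not established with stents, near-occlusion, heavy calcification or an opposite carotid narrowed by 50% or more.
2. Retrieve the highest peak-systolic (PSV) and end-diastolic (EDV) velocities in m/s.
3. On the diastolic image showing the lesion at its longest, measure the complete narrowing, L, in millimetres. Prefer angiography. Duplex lengths are unvalidated and require a check of observer agreement.
4. Compute minimal area in mm² as both A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). Marked disagreement calls for remeasurement.
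5. Omit estimates with a zero or negative denominator, which typically affects at least one lesion in four. Small denominators give unstable values, and areas exceeding the normal distal lumen must be discarded.
6. Mark lesions below about 7 mm, for which no length effect is established.

The resulting areas are coarse, can overstate differences between donors, and are insufficient alone for clinical decisions.

Because evidence across laboratories is mixed, verify the relation in donors with reference imaging. Obtain area by intravascular ultrasound or densitometry, since a circle calculated from angiographic diameter may be only about half as large. Obtain length by angiography, since intravascular probes slide with the heartbeat. Refit velocity against L/A and reassess the cutoff. In donors withheld from fitting, the model should improve on velocity alone and leave no length-related error.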